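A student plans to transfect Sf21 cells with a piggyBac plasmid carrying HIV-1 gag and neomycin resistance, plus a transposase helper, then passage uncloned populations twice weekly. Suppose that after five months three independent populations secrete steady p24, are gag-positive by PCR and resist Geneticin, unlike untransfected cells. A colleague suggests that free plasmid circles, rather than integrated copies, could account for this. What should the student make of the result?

Let's follow one plasmid circle into an Sf21 nucleus. For the first few days it has plenty of company, perhaps hundreds or thousands of copies, and it is transcribed whether or not it integrates. If we measured then, p24, a positive PCR and drug resistance could all come from free DNA, just as the colleague says. Meanwhile, the transposase is cutting the cassette out of some circles and pasting it into chromosomal TTAA sites.

Now the cell divides, roughly once a day. An integrated cassette is copied with its chromosome, but our circle has only a bacterial origin, and nothing described gives it a way to replicate or segregate reliably in an insect cell. It is shared between daughters, exposed to nucleases and discarded with surplus cells at every split. Five months means about forty passages and roughly 100 or more doublings. Even ten thousand starting copies fall below one per cell after about fourteen doublings. Leftover Gag protein is diluted in the same way, so steady p24 means that cells are still making it.

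Could Geneticin keep the circles around? It can favour cells that hold one, but it cannot copy the DNA for them. To explain our result, the plasmid would have to acquire replication that keeps pace with the cells, and maintain steady output in three separate populations. That is far-fetched beside integration, for which we supplied the enzyme.

So the student should conclude that these are stable Gag-secreting populations carrying integrated copies, and that free circles are not a credible explanation at five months. Being uncloned, they probably contain a mixture of insertion sites and expression levels. Junction sequencing would be useful for mapping those sites or distinguishing transposition from random integration, but we don't need it to accept this result.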